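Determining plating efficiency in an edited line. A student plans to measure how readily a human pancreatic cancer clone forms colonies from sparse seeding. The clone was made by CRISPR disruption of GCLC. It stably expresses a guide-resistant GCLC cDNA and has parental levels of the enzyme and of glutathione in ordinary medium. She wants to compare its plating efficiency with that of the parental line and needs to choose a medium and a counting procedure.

Plate both lines in their ordinary complete medium. The clone makes GCLC from its cDNA and has a normal glutathione pool, so it can be handled like its parent.

Special medium becomes necessary when cultured pancreatic cancer cells actually lack the enzyme. Left unsupplemented, those knockouts die by a partly caspase-dependent route that vitamin E does not prevent, and they are cloned by default in fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol. Results differ between labs, which is why owners of such cells check for vitamin E rescue. Whichever death route operates, however, it begins with the loss of glutathione synthesis, and this clone has that function restored.

The assay therefore follows the usual steps.

1. Harvest both lines while they are growing actively, and pipette each into a single-cell suspension.
2. Count viable cells and dilute them in DMEM with 7.5% FBS.
3. Seed 1,000 cells per 60 mm dish, using three dishes per line for each staining day. Rock the dishes to spread the cells evenly.
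4. Incubate at 37 °C in 5% CO2, feeding both lines on the same schedule.
5. Rinse and fix one set on day 10 and the other on day 17, and stain with 5% Giemsa.
6. Count colonies of at least 50 cells, comparing the lines on the same day, while the colonies are still distinct.
7. Divide the colony count by the number of cells seeded and multiply by 100.

For example, if a dish seeded with 1,000 cells held 200 colonies, its plating efficiency would be 20%. Average the dishes within each run, and repeat the assay on three separate occasions. The student should carry out all three runs in ordinary medium and report the clone's plating efficiency beside the parental value.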